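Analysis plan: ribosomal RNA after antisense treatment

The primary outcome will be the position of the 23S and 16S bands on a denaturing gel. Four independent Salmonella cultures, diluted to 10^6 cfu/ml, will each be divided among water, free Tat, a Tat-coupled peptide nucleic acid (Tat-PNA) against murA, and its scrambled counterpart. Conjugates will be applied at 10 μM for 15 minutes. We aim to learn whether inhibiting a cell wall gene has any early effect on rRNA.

All samples will be stabilized in RNAprotect, pelleted and digested with lysozyme (0.5 mg/ml in TE, pH 8.0, 5 minutes, room temperature). We will add 3.5 volumes of RLT and ethanol to 60%, then purify on miRNeasy columns.

Hot formamide is excluded because, although suitable for untreated cells, it shifts both rRNA bands from Tat-PNA-treated Salmonella, mimicking a drug effect. Lysozyme with RLT avoids this shift. Since water and free Tat controls miss the problem, extraction quality will be assessed in both conjugate arms, and only lysozyme–RLT preparations will enter the primary comparison.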